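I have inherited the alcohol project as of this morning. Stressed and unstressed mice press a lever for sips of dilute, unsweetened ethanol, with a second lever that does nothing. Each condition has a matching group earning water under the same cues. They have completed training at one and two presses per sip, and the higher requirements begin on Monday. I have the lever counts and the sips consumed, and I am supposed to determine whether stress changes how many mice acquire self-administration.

I need to think about mice that drink plenty while pressing both levers. Cheap sips hardly reward accuracy, so if stress merely delays discrimination, cutting them would overstate its effect on acquisition.

I'll define plenty from each condition's concurrent water controls, using their upper 95% confidence limit, mean + t × SD/√n. Everyone above it continues on Monday. Indiscriminate mice that then average 2:1 active to inactive presses over three sessions become late acquirers, however much their drinking falls. I'm borrowing from sparse rat evidence, so I'll compare the groups with and without that reclassification.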